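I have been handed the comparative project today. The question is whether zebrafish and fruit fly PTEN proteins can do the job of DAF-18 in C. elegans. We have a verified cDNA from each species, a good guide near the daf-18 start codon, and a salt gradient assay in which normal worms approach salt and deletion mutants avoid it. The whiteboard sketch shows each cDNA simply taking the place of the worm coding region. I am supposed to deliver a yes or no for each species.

I should build each strain as daf-18 promoter, GFP::T2A, in-frame cDNA with a stop, and unc-54 3′ UTR, keeping the loxP-flanked neomycin resistance and pharyngeal GFP cassette behind it.

My reason is that the whiteboard version could give a false no. Human PTEN can look dead between the native promoter and native 3′ UTR despite making full-length message, yet it can function at one copy in the fuller arrangement. If that happened with the fly cDNA, I would mistake a construct problem for evolutionary divergence. I don't know which added feature matters, so I won't trim any. I also can't assume that a design supported only by human PTEN will transfer, so human PTEN will be my positive control.

For the edits, I will cut immediately after the start codon and use approximately 500 bp of homology on each side of the worm reading frame. The same reagents without a cDNA will give me a matched null. Losing native UTR regulation is acceptable because our question concerns the proteins.

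For the assay, I will let a gradient form overnight from a 50 mM NaCl plug, then give 100–200 adults per plate 40 minutes to move. Each plate yields one value of (A−B)/(A+B), with A the count in the salt zone and B the count in the control zone. Wild type, null and replacements must run on the same day. Partial recovery counts if its distance from the null clearly exceeds plate variation.

If a species fails, I will overexpress its cDNA from an array in the relevant tissue, however good its RT-PCR looks. Rescue from the array would send me back to the expression design. If a species succeeds, I will put an inactive version in the identical layout and expect null behavior. Only then will I write down a yes.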